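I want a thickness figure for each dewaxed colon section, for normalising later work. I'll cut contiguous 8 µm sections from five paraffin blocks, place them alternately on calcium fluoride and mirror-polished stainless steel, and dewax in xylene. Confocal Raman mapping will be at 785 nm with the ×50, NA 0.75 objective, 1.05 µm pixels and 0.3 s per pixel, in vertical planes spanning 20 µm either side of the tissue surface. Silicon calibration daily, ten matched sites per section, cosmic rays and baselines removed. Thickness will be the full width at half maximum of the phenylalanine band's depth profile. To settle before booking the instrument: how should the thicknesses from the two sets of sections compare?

If I imagine these thicknesses turning out wrong despite good calibration and matched sites, I end up at the assumption that signal stops once the focus passes below the tissue. Silicon calibration cannot test that.

On calcium fluoride, the focus enters a transparent substrate and the phenylalanine signal falls. On polished steel, the converging beam reflects and comes to a focus back inside the tissue, and the Raman light retraces that path through the confocal aperture. Scanning below the steel surface therefore scans the section again as a mirror image. Steel reflects roughly 60–70% here, so after two reflections that image has roughly 40–50% of the direct intensity, with extra signal near the interface. Merged with the real profile, it is strong enough to move the half-maximum crossing, and baseline removal will keep it because it is real tissue signal.

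Reflection might also blur features sideways, but confocal rejection limits that, and it hardly affects the depth width of a broad section.

Refraction matters on both substrates. With a dry objective, 8 µm of tissue spans roughly 5–6 µm of stage travel, before broadening by an axial resolution of several micrometres.

I expect the steel sections to read systematically thicker, up to roughly double, although their true thicknesses match. The excess will vary with where the mirror shoulder meets half height, so I wouldn't simply halve it. For normalising, I would use profilometry across section edges, or measure the calcium fluoride sections with a depth calibration and apply those values to their steel neighbours.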